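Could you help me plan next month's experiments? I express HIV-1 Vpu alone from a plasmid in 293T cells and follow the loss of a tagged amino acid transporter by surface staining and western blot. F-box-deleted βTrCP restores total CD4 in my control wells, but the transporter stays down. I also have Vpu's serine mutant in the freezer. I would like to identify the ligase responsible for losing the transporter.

Keep βTrCP on your list. Its dominant negative can rescue one target and fail on another that needs the ligase, however much you transfect. The evidence is limited and the cause unsettled, so I would check your transporter this way.

1. For every treatment and line, divide the transporter signal without Vpu by the signal with Vpu. One means no activity. Matched baselines matter because the dominant negative can depress readouts by itself.

2. Try MLN4924 and dominant-negative Cullin1. If both rescue, an SCF ligase is implicated.

3. Put most of your effort into a CRISPR knockout of both βTrCP paralogs, since knockdown may leave enough to work. Sequence every allele and subclone mixed PCR products, as your cells may carry three or more copies and antibodies can mislead. Losing βTrCP2 may slow growth. If early cuts give no clones, target the WD40 repeats, accepting possible residual activity.

4. Stably restore each paralog in a separate line. Prioritize βTrCP2, which Vpu mainly uses to degrade CD4 and tetherin, and treat βTrCP1 add-back as untested. Dependence predicts a ratio near one in the knockout and recovery with add-back, possibly beyond the parental value.

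5. Run wild-type Vpu and your serine mutant in all lines. The gap should close in the knockout and reopen with add-back. Activity that both retain suggests an additional, ligase-independent mechanism. A lingering gap could reflect the mutant's loss of AP-1/AP-2 binding, so check whether direct clathrin linkage closes it.

6. Carry CD4 and a Vpu-insensitive membrane protein as controls. Titrate the transporter, since abundance can alter apparent dependence. Keep both readouts, because protein can recover without returning to the surface.

Turn to other ligases if the transporter still falls in a verified double knockout that rescues CD4. If βTrCP proves necessary, direct ubiquitination of the transporter remains a separate question.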